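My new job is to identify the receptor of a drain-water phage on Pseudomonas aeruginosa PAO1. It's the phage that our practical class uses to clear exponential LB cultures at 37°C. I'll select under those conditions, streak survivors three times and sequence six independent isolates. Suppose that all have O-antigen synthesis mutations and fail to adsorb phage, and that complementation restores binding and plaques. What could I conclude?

Selecting in rich broth gives me pause, because a medium that keeps a receptor scarce can let sensitive cells swamp the mutants. LUZ24-like phages can fail this way in LB yet work in acetate minimal medium, probably through differences in their receptor, Psl. Reports are mixed, so the thing to check for any phage is whether it clears the parent.

Mine does, in this medium and at this growth phase. The problem needs a mass of surviving sensitive cells, and I won't have one. Independent mutations, lost binding and rescue would justify concluding that O-antigen is the receptor. I'll stay with LB for precultures, selection, streaking and retesting, and sequence the parent alongside as usual.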